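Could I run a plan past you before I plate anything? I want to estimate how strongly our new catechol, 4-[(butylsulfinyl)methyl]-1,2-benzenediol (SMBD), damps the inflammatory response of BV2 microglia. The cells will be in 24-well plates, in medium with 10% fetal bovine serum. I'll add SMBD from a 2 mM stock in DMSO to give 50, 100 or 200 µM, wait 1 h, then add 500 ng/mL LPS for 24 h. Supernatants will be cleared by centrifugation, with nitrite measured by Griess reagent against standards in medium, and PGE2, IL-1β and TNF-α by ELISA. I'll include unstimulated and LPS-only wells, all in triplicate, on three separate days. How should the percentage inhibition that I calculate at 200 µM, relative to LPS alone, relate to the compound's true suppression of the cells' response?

Let me start with the dilution. Getting 200 µM from a 2 mM stock is a tenfold dilution, so those wells will contain 10% DMSO. The 50 and 100 µM wells will contain 2.5% and 5%, while your LPS-only wells, as described, contain none. Cultured cells are usually kept at about 0.1%, and seldom above 0.5%.

Could the mediators fall simply because there are fewer living cells? Here that is very likely. Twenty-five hours in 10% DMSO should kill or badly injure much of a BV2 culture, and even the lower percentages can dampen inflammatory signalling. The catechol might add toxicity of its own, since catechols can oxidise in medium to give quinones and peroxide. Dying cells make little nitrite or TNF-α, although leakage could make the IL-1β values erratic. Because the solvent rises in step with SMBD, you could get a convincing dose response on all three days from an inactive compound.

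Adding a 10% DMSO control would expose the problem, but it would leave too little response to measure inhibition against. I would make a 200 mM stock, if solubility allows, and hold DMSO at 0.1% in every well, including the LPS-only and unstimulated ones. A 100 mM stock with 0.2% throughout would also do. Then measure survival at each dose, with and without LPS, using live cell counts or ATP, since catechols can reduce tetrazolium dyes directly. Calculate inhibition against LPS plus vehicle, and only at doses where survival stays at roughly 90% or more of that control.

As planned, your figure at 200 µM will very probably overstate SMBD's true suppression, and could approach 100% even if the compound does nothing. Remake the stock before you plate.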